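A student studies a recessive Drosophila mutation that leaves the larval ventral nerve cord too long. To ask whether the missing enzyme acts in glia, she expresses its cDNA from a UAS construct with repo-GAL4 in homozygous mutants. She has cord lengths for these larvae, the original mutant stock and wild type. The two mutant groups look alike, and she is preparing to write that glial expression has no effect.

**Question 1. Does the similarity support her conclusion?**

No. She added both an enzyme and a driver. The driver is a homozygous lethal insertion in repo, which controls glial differentiation, so it should be treated as a second mutation. Even though its stock looks healthy, one copy can lengthen an already elongated cord by nearly half.

Call the mean lengths M for plain mutants, D for mutants with the driver, and R for mutants with driver and cDNA. Then R − M = (D − M) − (D − R). Substantial rescue can cancel the driver's enhancement and leave no visible difference. For now, she can report only that normal length was not restored.

**Question 2. What should she measure and calculate?**

She needs wild type (W), D and R, raised together. D and R must carry one copy of the same driver chromosome and the same imaging reporter. She should exclude Tubby larvae, whose shorter bodies reduce cord elongation.

Rescue is D − R, reported with its confidence interval, and the fraction rescued is (D − R)/(D − W). If possible, she should add plain mutants to estimate the driver effect as D − M, UAS-only mutants to test for leak, and wild types with the driver to see whether it acts alone.

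**Question 3. What limits the interpretation?**

Partial rescue might correct only the driver's enhancement and leave the original defect untouched. She should confirm it with an independent driver and check where that is expressed. For instance, gcm-GAL4 is also active in hemocytes, so it cannot establish glial action.

Evidence for the enhancement is thin, and her own D − M is the test of whether it applies. If D and M agree within a narrow interval, plain mutants are an adequate baseline. If they differ, blaming repo dosage rather than GAL4 or linked variants requires an independent repo allele.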